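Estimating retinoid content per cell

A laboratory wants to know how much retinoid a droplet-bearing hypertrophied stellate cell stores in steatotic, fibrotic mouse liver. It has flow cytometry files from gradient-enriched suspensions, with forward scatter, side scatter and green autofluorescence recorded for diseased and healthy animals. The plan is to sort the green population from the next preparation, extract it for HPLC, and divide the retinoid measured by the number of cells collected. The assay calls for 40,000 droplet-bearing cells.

The quotient describes droplet-bearing cells only to the extent that the tube contains them. Green events with the greatest side scatter mostly emerge opaque, with diffuse fluorescence and no distinct droplets. Favouring granular events therefore fills the extract with the wrong cells, although the product looks pure on reanalysis. The essential precaution is an upper limit on side scatter.

1. Run the sorter at about 25 psi with a 100 µm nozzle. Remove debris on logarithmic scatter plots, then doublets. An aliquot stained with SYTO16 helps locate an indistinct cell cloud.
2. Display logarithmic green fluorescence (488 nm excitation, about 513/26 emission) against linear side scatter, which separates bands that a logarithmic axis crowds together. Prefer 561 nm scatter, to avoid a contribution from droplet fluorescence.
3. Place the green threshold above both healthy-liver cells and the dim population.
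4. Test-sort the medium and high scatter bands of the bright cloud.
5. Classify 100–200 cells from each as intact, opaque or non-fluorescent, using phase contrast and green fluorescence. The intact fraction, f, is the number fluorescing only in distinct droplets divided by all cells counted.
6. Set the upper limit where opaque cells start to predominate, and collect the medium band. Try a lower limit if too many persist.
7. Sort at least N/(f × r) events, where N is the intact cells required and r is measured recovery. If f were 0.5 and r were 0.8, this assay would need 100,000.
8. Score the product again and extract it that day, since opaque cells become more common in culture.

Expect only about half of the product to be intact. Report the HPLC result as an average over a mixture, with f beside it. Simply dividing by f would assume that the other cells contain no retinoid, which has not been established. The boundary rests on one diet model and one instrument, and preparations vary widely, so verify it locally.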